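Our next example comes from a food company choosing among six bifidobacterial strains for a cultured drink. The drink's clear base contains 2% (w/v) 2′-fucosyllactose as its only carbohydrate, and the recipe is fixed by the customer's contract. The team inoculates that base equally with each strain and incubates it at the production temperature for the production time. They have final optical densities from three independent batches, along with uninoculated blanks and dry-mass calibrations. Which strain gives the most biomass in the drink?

You may hesitate when you see strains ranked at 2% sugar, so let us recall when that hesitation is useful. Final biomass can peak at a lower oligosaccharide concentration and fall as more is added. If you use a single reading at 2% to stand for the best a strain can do, you may undersell it. For that kind of claim, you would first test a range reaching well below 2%.

Now look at where this company's number came from. It is the concentration in the drink, and the contract fixes it. The team has measured growth under the very conditions in which the strain must perform. A strain that might do better at 0.6% will never be given that recipe.

So we proceed in the ordinary way. Subtract the blanks, convert the readings to dry mass, and compare the strain means with their uncertainty across batches. Choose the highest, treating any that you cannot distinguish as tied. Report the result as biomass in this drink base at 2% 2′-fucosyllactose, and the company has its answer.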